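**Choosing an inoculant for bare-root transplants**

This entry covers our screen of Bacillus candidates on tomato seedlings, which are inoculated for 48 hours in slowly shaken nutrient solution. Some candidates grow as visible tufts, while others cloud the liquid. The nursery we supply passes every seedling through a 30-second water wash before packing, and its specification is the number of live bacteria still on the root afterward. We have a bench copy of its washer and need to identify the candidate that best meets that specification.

The specification concerns bacteria that remain after a wash, and that decides the assay. Washed-root counts mislead when the goal is overall colonizing ability and a clumping strain loses thick biofilm during rinsing. Such work needs gentle dips, images before and after, and a measurement of spread to a sterile seedling. Here, firm attachment is the trait being sought. Cells that wash away fall outside the specification, so use the ordinary count.

1. Inoculate at least six similar seedlings per candidate at the same starting density. Replication keeps one unusual root from deciding the choice.
2. At 48 hours, wash each for 30 seconds in sterile water at the nursery's settings. A softer or longer wash would measure something other than what the nursery packs.
3. Cut off each root and record its length, so that larger seedlings give no advantage. Keep any tufts that are still attached, because they have passed the wash.
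4. Vortex the root with glass sand in 1 mL of saline for five minutes to release the retained cells.
5. Inspect a drop under the microscope, and disperse further if necessary. A clump or chain yields one colony however many cells it contains.
6. Plate serial dilutions so that at least one is countable. Colony-forming units (CFU) per millimeter equal colonies × dilution factor × suspension volume ÷ (plated volume × root length in mm), with both volumes in mL.
7. Average log CFU/mm for each candidate and select the highest. Report confidence intervals, since close candidates may be indistinguishable.

Record the result as retention after the nursery wash. It does not establish survival in soil or benefit to the crop, so any claim about those requires a pot test.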